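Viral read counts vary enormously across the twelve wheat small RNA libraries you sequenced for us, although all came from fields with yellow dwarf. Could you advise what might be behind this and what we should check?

The likeliest explanation is real variation in the samples. Yellow dwarf viruses are confined to the phloem and unevenly distributed, and their levels depend on cultivar, leaf age and time since infection. Hundredfold differences would not be surprising, and some yellow plants in an affected field may be uninfected. Small RNA yield also depends on how actively the plants silence the virus, so even a pool of mostly infected plants can give almost no viral reads. Please check whether the counts follow sampling date, tissue or the number of plants pooled.

The next possibility is a reference mismatch. Yellow dwarf is caused by several viruses, including BYDV-PAV, MAV and PAS and CYDV-RPV, and short reads from one map poorly to another. We should remap against a broad set, allowing one or two mismatches, and assemble de novo. That would also reveal wheat dwarf virus, which looks similar in the field, or a co-infection inflating the viral totals.

Library quality is the third candidate, because degraded RNA fills libraries with ribosomal and transfer RNA fragments. On our side, the quickest check is to express counts per million trimmed reads of 20 to 24 nucleotides and compare size profiles and preparation batches. Good wheat libraries normally peak at 21 and 24 nucleotides, with viral reads mainly at 21 and 22 when silencing is active. If the poor libraries lack those host peaks and common microRNAs, they need remaking from fresh extractions.

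On your side, I'd run RT-qPCR on leftover RNA from the three highest and three lowest samples, with a wheat reference gene and primers covering the viruses found. Broad agreement with the reads means the variation is biological. Plenty of virus but few reads points towards mapping or library preparation or, if both check out, possibly weak silencing, which remaking the library would not fix. If it remains unexplained, ribodepleted RNA sequencing is the fallback.

Meanwhile, treat a handful of reads as unconfirmed, since they can be carryover from a strong sample or a real infection, even when their lengths are mixed. Check any weak or negative sample by RT-PCR before calling it uninfected, and avoid ranking fields by read count. For that, testing individual plants by ELISA or RT-PCR is more reliable.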